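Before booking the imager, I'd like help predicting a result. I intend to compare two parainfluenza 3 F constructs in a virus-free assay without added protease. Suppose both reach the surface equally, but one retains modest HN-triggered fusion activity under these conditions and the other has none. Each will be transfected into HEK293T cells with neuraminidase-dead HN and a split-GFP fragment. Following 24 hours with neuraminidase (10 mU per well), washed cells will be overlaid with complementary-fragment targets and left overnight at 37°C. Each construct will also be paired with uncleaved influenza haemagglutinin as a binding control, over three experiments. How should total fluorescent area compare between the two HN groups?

Split GFP fluoresces only when its two fragments share a cytoplasm, so the area you measure depends on effector and target cells actually fusing. In parainfluenza 3, HN binds sialic acid and triggers F, which then merges the membranes. Your neuraminidase treatment strips sialic acid from the effector cells, limiting receptor engagement and fusion before the overlay. After washing, the untreated targets supply fresh receptor. Because your HN cannot cleave that receptor, it stays engaged and has all night to trigger any competent F.

One might wonder whether such prolonged attachment could produce GFP signal without F. For that, HN would have to open pores between cells, and it has no fusion machinery to do so. Tethered cells keep separate cytoplasms. The same HN is also present in both groups, so any slight increase in spontaneous fusion from close contact would be shared. Uncleaved haemagglutinin likewise holds cells together without fusing them or triggering F, giving you a measure of that background.

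With equal surface expression, the difference therefore comes down to F activity. The modestly active construct should accumulate fusion events overnight, giving scattered green syncytia as the GFP assembles and matures. The inactive construct should leave targets attached but dark, apart from occasional background spots. Use the same exposure and threshold throughout, and compare the groups within each of the three experiments. The fold difference cannot be predicted from this information, and it will be unstable if the denominator is near zero, so report the areas themselves.

**Total fluorescent area should be higher with HN plus the modestly active F. HN plus the inactive F should remain at background, about level with both haemagglutinin controls.**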